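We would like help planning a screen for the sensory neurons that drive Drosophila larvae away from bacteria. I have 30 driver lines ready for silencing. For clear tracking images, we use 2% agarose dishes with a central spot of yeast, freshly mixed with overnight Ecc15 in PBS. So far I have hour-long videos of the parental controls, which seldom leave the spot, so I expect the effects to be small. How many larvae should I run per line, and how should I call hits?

Change the dishes before you calculate sample sizes. On agarose, even normal larvae stay in Ecc15 food, which leaves no response for silencing to remove. Cells from an overnight culture are in stationary phase and apparently must resume metabolism to become aversive. Nutrient agar supports the response, whereas yeast paste alone does not. The mechanism is inferred and the cues are unidentified, so establish the behavior in your own controls first.

1. Pour LB agar containing 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter, and adjust your imaging to suit it.
2. Resuspend the culture in PBS at an OD600 of 200 and blend 100 µL into 0.5 g of yeast, roughly 500 µL. Nominal density is suspension OD × suspension volume ÷ yeast volume, which gives 40.
3. Put 100 µL on each dish and let it stand for 30 minutes at room temperature. This wait works, although the minimum is unknown.
4. Add at least 40 rinsed second instars and follow the fraction off the food in darkness for at least 2.5 hours.
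5. In the pilot, run the same mixture on agarose alongside. Also put clean yeast, heat-killed Ecc15 and harmless E. coli on LB, matching bacterial densities. Expect most larvae to leave live Ecc15 on LB and very few to leave anything else.
6. Try densities from 5 to 40 and settle on a reproducible one. Those from 20 to 40 act quickly.

Then screen with triplicate plates in three independent experiments, adding replication if the variation in your LB pilot calls for it. Include parental controls in every session. Call a hit when a silenced line leaves less than both parental controls after correction for multiple comparisons, then retest it and confirm that it crawls normally. Do not call hits from a session in which the parental controls stayed on live Ecc15.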